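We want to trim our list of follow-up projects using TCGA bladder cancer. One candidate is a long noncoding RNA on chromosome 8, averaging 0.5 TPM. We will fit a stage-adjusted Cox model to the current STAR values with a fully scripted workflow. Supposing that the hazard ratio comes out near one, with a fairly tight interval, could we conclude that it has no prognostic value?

Your script will follow one route from raw data to answer, however often you run it. Whatever variation lies between routes never reaches the error bars. Brain imagers see this with a denoising program that starts randomly: fixing its seed makes the output repeatable, but another seed can reverse which cleaning procedure looks best.

Choosing STAR freezes your answer much as that seed does, although here you need another pipeline to expose the spread. At 0.5 TPM, annotation and read assignment may rival real differences between tumours. The estimate could move either way, so you might abandon a candidate that another standard source would support.

Two quantifications of a scarce transcript can correlate at just 0.4 or so and disagree about survival, though how often is unknown. Before viewing outcomes, declare STAR primary and also download a separately processed table that lists your RNA, such as Toil RSEM from UCSC Xena, since legacy RSEM omits most long noncoding RNAs. Both are already logged, but with different pseudocounts, so convert the Toil values back to TPM and then to log2(TPM + 1). Restrict them to the same patients, calculate their Spearman correlation, and convert each to z-scores. Fit the same Cox model twice and report both estimates with intervals. If the conclusions differ, keep the primary estimate and label the result processing-sensitive.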